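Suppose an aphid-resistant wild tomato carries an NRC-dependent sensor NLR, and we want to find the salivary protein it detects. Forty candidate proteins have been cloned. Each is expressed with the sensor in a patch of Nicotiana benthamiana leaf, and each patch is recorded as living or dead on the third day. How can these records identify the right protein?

Begin with the routes to death. The candidate may activate the sensor (R), the sensor may activate resident NRC helpers without any candidate (B), or the candidate may kill independently of the sensor (T). Thus, death = R or B or T.

If B is true, every patch dies and the records say nothing about R. We detect B when the sensor alone kills wild-type tissue but spares nrc2/3/4 tissue. How often this happens is unknown, so run that test for each sensor.

A weaker promoter preserves the offending pairing and may leave B true. Adding a tomato helper preserves it too. The knockout eliminates B, but also blocks R, because recognition needs a helper to cause death.

We must therefore supply an NRC from the wild tomato in the knockout. This introduces another possible route, effector-independent death through the new helper (H). Choose a helper that leaves tissue alive both alone and with the sensor, making H false, and verify its activity with a known compatible pair.

Co-delivering sensor, helper and candidate now gives death = R or T. Survival when an unrelated sensor is substituted excludes T, leaving R.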